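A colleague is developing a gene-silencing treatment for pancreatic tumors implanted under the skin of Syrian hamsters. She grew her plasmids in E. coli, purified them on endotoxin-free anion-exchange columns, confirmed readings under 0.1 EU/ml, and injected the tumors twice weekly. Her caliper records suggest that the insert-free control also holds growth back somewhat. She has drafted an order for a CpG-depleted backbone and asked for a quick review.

Repurify before redesigning. Column-purified plasmid can retain bacterial immunostimulants that endotoxin testing overlooks. Extract both plasmids three times with 0.03 volumes of TE-equilibrated Triton X-114, each time mixing, icing for 15 minutes, warming to 37°C for ten, spinning at room temperature, and keeping the upper phase. Recover the DNA with isopropanol.

Support is limited to a little mouse work, so compare hamster growth curves for saline and equal doses of one control batch, extracted and unextracted. A delay that vanishes implicates contamination. Pursue CpG motifs if it persists.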